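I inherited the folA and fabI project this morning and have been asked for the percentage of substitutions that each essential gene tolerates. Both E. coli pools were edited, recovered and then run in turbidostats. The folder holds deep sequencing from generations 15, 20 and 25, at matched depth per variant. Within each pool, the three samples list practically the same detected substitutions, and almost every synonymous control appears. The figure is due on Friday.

The natural first move is to count the substitutions present and divide by the number designed. Is there any reason not to? That calculation misleads when pools are sampled soon after editing, while defective variants are still vanishing at a different pace for each gene. These pools have grown well beyond recovery, though, and neither list shrinks between generations 15 and 25. The losses have already levelled off, so more passaging would add little. I will use generation 25 for both genes, calculate detected over designed, and draw the figure.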